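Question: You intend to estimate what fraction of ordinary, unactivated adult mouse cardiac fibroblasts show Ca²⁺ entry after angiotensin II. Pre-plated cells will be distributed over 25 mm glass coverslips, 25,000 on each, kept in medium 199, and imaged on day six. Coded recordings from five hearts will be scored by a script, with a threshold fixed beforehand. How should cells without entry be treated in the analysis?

Model answer: Biased scoring is the usual concern, but coding and a preset threshold deal with it. The estimate also assumes that behaviour on the test day reflects the cell type, whatever the intervening culture was like. Yet earlier surroundings have lasting effects. A bacterial mutant can appear not to need a cofactor it cannot make, probably because it still holds some from its previous broth.

Here the previous surroundings are nearly empty glass, at about 50 cells/mm². For unknown reasons, such cultures become myofibroblast-like within about five days, release less Ca²⁺, and can lose measurable entry. Counting the silent cells would understate the fraction sought, while discarding them would make it meaningless.

The remedy therefore precedes the analysis. Seed 10,000 pre-plated cells in an unspread 10 µL drop, adding medium after 1–2 hours. Accept fields above about 300 cells/mm², away from the rim, and confirm low α-smooth muscle actin on a parallel coverslip. Then keep nonresponders in the denominator and report one fraction per heart.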